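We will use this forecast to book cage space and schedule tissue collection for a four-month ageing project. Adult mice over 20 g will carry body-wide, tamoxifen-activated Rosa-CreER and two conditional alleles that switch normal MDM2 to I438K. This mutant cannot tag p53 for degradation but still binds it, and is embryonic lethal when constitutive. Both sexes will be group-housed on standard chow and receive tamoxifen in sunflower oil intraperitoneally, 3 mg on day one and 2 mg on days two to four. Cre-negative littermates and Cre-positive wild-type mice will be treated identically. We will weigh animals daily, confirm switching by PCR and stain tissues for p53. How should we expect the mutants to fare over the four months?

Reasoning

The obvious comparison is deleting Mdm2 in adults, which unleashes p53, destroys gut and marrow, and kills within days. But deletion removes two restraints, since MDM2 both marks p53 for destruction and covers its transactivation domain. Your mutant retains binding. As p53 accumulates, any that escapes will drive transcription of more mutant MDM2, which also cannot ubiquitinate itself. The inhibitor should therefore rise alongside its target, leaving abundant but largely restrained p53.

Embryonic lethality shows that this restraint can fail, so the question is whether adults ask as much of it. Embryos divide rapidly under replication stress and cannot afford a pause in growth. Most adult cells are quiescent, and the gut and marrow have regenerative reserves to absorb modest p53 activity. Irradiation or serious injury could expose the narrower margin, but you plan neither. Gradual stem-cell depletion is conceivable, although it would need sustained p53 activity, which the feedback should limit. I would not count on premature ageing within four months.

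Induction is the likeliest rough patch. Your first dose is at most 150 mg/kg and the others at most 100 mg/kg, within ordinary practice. Yet where the dose lands may matter too. Could repeated oil injections into the abdomen amount to an unplanned injury for a gut filling with p53? If so, only mutants would sicken, and your healthy controls would invite you to blame the allele alone.

Nothing in the set-up tells you whether so mild an insult is enough. Limited experimental results with this allele indicate that it can be: intraperitoneal dosing tends to cause severe intestinal damage and weight loss requiring euthanasia. Subcutaneous dosing switches the allele about as well and leaves the gut essentially normal. Whether oil, local tamoxifen or absorption rate is responsible remains unsettled.

I would therefore expect early losses under your protocol, despite a survivable genotype. Give the same doses subcutaneously over the back, and commit the cage space once a small pilot shows stable weight and good switching through day ten. I am moderately confident about the route, and less so about the full four months, where evidence is sparse.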